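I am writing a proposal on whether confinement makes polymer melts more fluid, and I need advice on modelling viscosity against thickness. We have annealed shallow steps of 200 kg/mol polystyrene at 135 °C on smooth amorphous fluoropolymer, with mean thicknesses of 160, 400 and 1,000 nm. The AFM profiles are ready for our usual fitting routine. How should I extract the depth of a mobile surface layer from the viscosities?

Substrate slip can mimic that layer, so account for it first. Slow levelling reduces slip, but only short chains have slip lengths of tens of nanometres. Yours should sit on the 300–350 nm plateau, whose scale is monomer size times entanglement length. No-slip fits divide viscosity by 1 + 3b/h₀, for slip length b and mean thickness h₀: here roughly 7, 3.5 and 2.

Anneal matching films on bare silicon alongside coated ones. Fix surface tension over viscosity from the silicon, then fit only b on the coating. Model a surface layer only if a thickness trend survives on silicon.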